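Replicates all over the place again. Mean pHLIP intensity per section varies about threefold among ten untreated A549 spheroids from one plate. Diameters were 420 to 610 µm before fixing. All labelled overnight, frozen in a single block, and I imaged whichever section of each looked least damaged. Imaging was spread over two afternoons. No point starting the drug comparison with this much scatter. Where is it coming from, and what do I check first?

My best bet is section depth, compounded by spheroid size. With long labelling, pHLIP builds up in the acidic core, so a cut through the equator can be far brighter than one near a pole. Spheroids of different sizes have their equators at different heights in a block, and choosing the least damaged section may favour the caps, because cores tear most easily.

Start with your existing images. Plot intensity against section diameter, marking points by afternoon. If you can match sections to individual spheroids, also plot against original diameter. Then work through these in order.

1. Check depth by imaging every available section from two or three spheroids in one sitting. If a single spheroid spans much of the threefold range, you have the main cause. In future, collect serial sections and average the widest two or three.
2. Look for a size trend among equatorial sections. Your range is a threefold difference in volume, so real differences in acidity are likely. Seed one spheroid per round-bottom well and select within about 10% of a target diameter, ideally 500 µm or a little more.
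3. Test for a session effect by reimaging a few sections from both afternoons together. Use a warmed-up light source, fixed settings and background subtraction, and check for saturation.
4. Inspect what the mean includes. Holes lower it, while folds and necrotic debris can raise it. Mask these using DAPI, then measure intensity in 20 µm bands from the surface. You may see a moderate rim of adsorbed peptide, a dip at roughly 50 to 100 µm and a brighter core, though A549 labelled overnight could differ. Compare the same viable depth beyond any dip, checking that the non-inserting control K-pHLIP stays dim there.

If the central sections keep tearing, leave fixed spheroids in 30% sucrose overnight and cut at 12 to 15 µm. If scatter persists in size-matched equatorial sections, standardise labelling time and volume, wash duration and time to fixation, since signal accumulates during labelling and some peptide can be lost during neutral washes.

Before adding drugs, repeat with ten untreated spheroids and aim for a CV below about 20%. That would let you detect a change of roughly 25% with ten per group.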